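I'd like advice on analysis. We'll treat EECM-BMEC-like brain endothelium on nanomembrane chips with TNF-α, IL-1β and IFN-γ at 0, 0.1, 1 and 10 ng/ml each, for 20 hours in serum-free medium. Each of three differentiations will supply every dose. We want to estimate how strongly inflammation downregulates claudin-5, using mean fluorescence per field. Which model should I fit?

Batch confounding would be the standard objection, but every differentiation covers every dose. Look instead at the fact that you are measuring a decrease after prolonged treatment. Anything that kills the source of a signal will seem to suppress it. Freshly dissected plant embryos can die on an auxin synthesis inhibitor, nobody knows why, and their zero yield resembles a developmental block. Your equivalent is empty membrane, which darkens the field and exaggerates downregulation.

Even your lowest dose, 100 pg/ml, causes cell loss in this system, as does 50. Activation occurs around 10 pg/ml, and most barriers break at 25. Change the series to 0, 1, 10, 25, 50 and 100 pg/ml. Document coverage before fixation, count nuclei, and report damaged chips as an outcome. Then fit fluorescence against dose, with differentiation as a block, over the range where the monolayer stays whole.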